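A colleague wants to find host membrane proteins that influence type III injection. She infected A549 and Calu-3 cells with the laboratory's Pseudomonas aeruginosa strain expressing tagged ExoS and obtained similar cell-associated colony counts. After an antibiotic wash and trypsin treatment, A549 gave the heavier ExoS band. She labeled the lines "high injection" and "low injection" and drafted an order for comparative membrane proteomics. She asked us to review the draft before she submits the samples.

Matching colony counts and reading the trypsin-resistant band as injected protein is customary, but it cannot justify those labels. The counts pool attached and internalized bacteria, and trypsin spares effector contained in or secreted by the internalized ones. Lines can differ severalfold in uptake even of this mainly extracellular organism. Her proteomics could therefore yield candidates for bacterial entry that she would pursue as injection factors.

She should do the following before ordering.

1. Infect chamber slides of both lines with the blot's medium, dose and duration, adding an earlier sample before cells round up.
2. Label external bacteria with a surface antibody while the cells are intact. Fix, permeabilize and label all bacteria in another color, along with the ExoS tag and actin. Bacteria lacking the first label are internal.
3. Count both populations in about 150 cells per condition across independent experiments. Look for ExoS concentrated around internal bacteria, which suggests secretion from within.
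4. Calculate A549-to-Calu-3 ratios for the band, internal bacteria per cell and external bacteria per cell. A band ratio that follows the internal ratio implicates uptake. Dividing by external counts leaves that contribution in place.
5. Repeat the blot and counts for each strain or treatment, because ExoS itself alters uptake. Plot signal against uptake, and see whether conditions that equalize uptake also equalize the bands.
6. Examine the RalA mobility shift. If the heavier band comes with less modification, it may not represent ExoS reaching its targets.

If uptake is similar or negligible, her labels are reasonable and the order can proceed. If the band follows uptake, she should describe greater cell-associated ExoS accompanying greater internalization and reconsider this pair for the screen. That correlation would neither reveal how much ExoS remains inside bacteria nor exclude an additional injection difference.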